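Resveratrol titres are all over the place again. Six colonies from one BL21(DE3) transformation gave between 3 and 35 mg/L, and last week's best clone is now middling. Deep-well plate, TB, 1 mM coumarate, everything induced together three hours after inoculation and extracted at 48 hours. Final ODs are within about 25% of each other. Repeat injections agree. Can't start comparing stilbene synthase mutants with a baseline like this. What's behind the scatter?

Most likely the wells are at different growth stages when you induce. Three hours after inoculation, small differences in inoculum and lag matter a lot, and similar final ODs hide them. Your best clone turning middling also points to culture variation. Grow overnight starters with 0.5% glucose, dilute to an OD of 0.05 and induce at a measured 0.6 to 0.8, or use autoinduction medium to remove the timing problem.

Next comes uneven aeration or evaporation. Use about 0.5 mL per 2 mL square well, a breathable seal and fast, humidified shaking. Expression can also be unstable in BL21(DE3), particularly with leaky expression in TB, so use fresh transformants and replace ampicillin, if you use it, with carbenicillin.

To separate these, run six colonies in quadruplicate at scattered positions, recording OD at induction. Titres tracking that OD implicate timing, an edge pattern implicates the plate, and tight replicates with differing colonies implicate the clones. Extract a few wells in duplicate too, because repeat injections don't test extraction. Use whole broth with an internal standard, and protect it from light, which isomerises resveratrol.

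Aim for a coefficient of variation below about 15%, then compare mutants using three or four colonies each, with wild type on every plate. If the scatter persists, move to 24-well plates or small flasks.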